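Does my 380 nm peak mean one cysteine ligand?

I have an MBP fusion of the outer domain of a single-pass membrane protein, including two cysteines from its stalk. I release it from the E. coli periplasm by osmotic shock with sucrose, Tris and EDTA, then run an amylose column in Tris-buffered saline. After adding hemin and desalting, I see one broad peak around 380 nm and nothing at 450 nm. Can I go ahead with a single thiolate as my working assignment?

Best answer: Yes, provided you rule out free hemin, which absorbs in much the same place.

I would hesitate if you had extracted a membrane-spanning construct with detergent. That can disrupt a two-cysteine site without releasing the heme, leaving a spectrum like yours. In that case you would purify in Triton X-100 and a second detergent before deciding. But your domain came out by osmotic shock and went straight into saline, so no detergent was present to remove a ligand. A detergent screen would add nothing to this assignment.

Carry on with the ordinary checks. First, run gel filtration while following 280 and 380 nm, and see whether the heme travels with the protein. Next, add imidazole to a spare aliquot. Bands near 360 and 421 nm would support a cysteine remaining on the iron opposite the added nitrogen donor. Then replace each cysteine separately and compare band shapes, since a ligand mutant may still carry heme. Use electron paramagnetic resonance to confirm the thiolate before calling the assignment settled.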